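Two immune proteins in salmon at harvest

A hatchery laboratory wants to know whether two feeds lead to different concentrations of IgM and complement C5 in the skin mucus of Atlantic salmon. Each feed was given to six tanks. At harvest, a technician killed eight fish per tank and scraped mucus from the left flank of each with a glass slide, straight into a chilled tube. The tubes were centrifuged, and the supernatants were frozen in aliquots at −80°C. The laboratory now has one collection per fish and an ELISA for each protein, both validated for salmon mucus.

Measure both proteins in the same supernatant, each against its own standard curve. One collection per fish serves both assays here.

Separate collections can be needed when mucus is soaked up with wipes, gauze or cotton. These materials can retain some proteins while releasing others, so a material that suits IgM may make C5 read falsely low. In that case, each material must be checked for each protein against a portion of the same mucus processed without it. These samples, however, went from a glass slide into a tube. They never touched an absorbent, so there is no such loss to measure, and the usual procedure applies.

1. Thaw one aliquot per assay on ice and mix it gently. Give all samples the same number of thaws.
2. Try a few samples at several dilutions, and choose a dilution for each protein that falls within the working range of its assay.
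3. Run samples in duplicate, with standards, blanks and a shared reference sample on every plate. Spread both feeds across the plates so that a plate difference cannot pass for a feed effect.
4. Fit each standard curve, read off the concentrations, and multiply by the dilution factor. Repeat any sample whose duplicates disagree or whose reading lies above the curve. Repeat very weak samples at a lower dilution if the assay allows it, and flag any that remain too low to quantify.
5. Average the fish within each tank, using log concentrations if the values are strongly skewed. Feed was assigned to tanks, so there are six replicates per feed.
6. Compare the tank means for each protein, and report the difference between feeds with its confidence interval.

Describe the results as concentrations in scraped flank mucus, since collection method and body position can both affect the values.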